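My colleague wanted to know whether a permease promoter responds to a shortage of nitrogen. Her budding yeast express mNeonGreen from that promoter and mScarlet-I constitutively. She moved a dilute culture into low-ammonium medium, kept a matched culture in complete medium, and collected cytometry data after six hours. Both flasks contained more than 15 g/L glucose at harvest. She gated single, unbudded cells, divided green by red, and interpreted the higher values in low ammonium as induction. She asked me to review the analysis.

Dividing by a constitutive color is the standard correction for general expression, and its weakness is that the two proteins can respond differently to conditions inside the cell. When yeast lose their glucose, some cells acidify enough to dim mNeonGreen while mScarlet-I stays bright. The resulting low ratios mimic reduced expression, and the remedy is a red reporter normalized to forward scatter.

I therefore looked at which nutrient had run short. Her cells were limited for nitrogen, and both flasks still held abundant glucose. Six hours of nitrogen limitation alone is not expected to create that acidic subgroup, so I see no reason to rebuild the strain or give up the reference color.

Her analysis should go forward as written. She should keep the same gates for both conditions, take the median of the per-cell ratios in each culture, and divide the low-ammonium median by the complete-medium median. Independent cultures will supply the uncertainty on that fold change. Reading the increase as induction relative to the constitutive promoter is sound.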